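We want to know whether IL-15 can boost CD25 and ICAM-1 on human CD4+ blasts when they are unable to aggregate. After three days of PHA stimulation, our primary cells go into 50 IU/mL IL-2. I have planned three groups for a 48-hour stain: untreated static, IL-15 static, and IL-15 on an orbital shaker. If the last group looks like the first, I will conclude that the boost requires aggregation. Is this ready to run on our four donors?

Add a fourth group of untreated cells on the shaker. Gentle motion can pull both markers down in activated CD4+ cells, even in your IL-2 concentration. A real IL-15 response starting from that lower level could land right on your untreated static value and look like no response.

Seed all four groups from the same blasts, with identical plates, volumes and cell densities. Stain at seeding and at 48 hours, collecting fluorescence intensity for the entire live singlet population as well as percent positive. Check aggregation and viability too.

Within each donor, first take log2(untreated shaken / untreated static) for each marker to measure the baseline shift. Then take log2(IL-15 / untreated) once for the shaker and once for the shelf. Similar positive values mean the boost survives shaking. A smaller value on the shaker calls for LFA-1 blockade in static wells before you credit aggregation.

I predict a lower baseline, although results are inconsistent between labs and orbital motion may produce less of a drop. Use these donors as a pilot to find out.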